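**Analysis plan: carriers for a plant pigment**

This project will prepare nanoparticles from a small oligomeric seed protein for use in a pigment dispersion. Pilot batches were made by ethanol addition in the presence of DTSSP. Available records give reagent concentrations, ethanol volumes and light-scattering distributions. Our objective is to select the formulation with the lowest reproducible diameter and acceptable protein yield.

Simply naming the best pilot batch would risk overstating the minimum diameter, because every pilot contained crosslinker during assembly. Recommending more DTSSP to restrain growth could compound the error, since early DTSSP can increase size with dose.

We will therefore add reference batches desolvated without it at an ethanol ratio of 4:1. These will be pelleted, sonicated into amine-free aqueous buffer, fixed with 5 mM DTSSP for one hour at 4 °C, quenched and washed.

The primary analysis will plot diameter at that ratio against early molar excess, calculated as DTSSP (mM) multiplied by subunit mass (kDa) over protein (mg/mL). Reference batches count as zero. DTSSP added after redispersion will be recorded separately, because it cannot be assumed to act alike. Independent preparations will serve as replicates, and two flanking ethanol ratios will form a secondary check.

The trend is unverified for seed proteins, so no slope will be assumed. All sizing will use one buffer, with electron microscopy to identify clumping. We will adopt the reference process if it is smallest, unless redissolution spoils recovery. In that event, we will choose the lowest protective early dose.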